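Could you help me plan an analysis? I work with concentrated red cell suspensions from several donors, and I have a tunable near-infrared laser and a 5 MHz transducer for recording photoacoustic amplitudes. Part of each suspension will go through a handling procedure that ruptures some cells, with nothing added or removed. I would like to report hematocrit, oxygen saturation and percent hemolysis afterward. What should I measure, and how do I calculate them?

Your most important measurement is an unlysed baseline for each donor. You might expect steady amplitude because all the hemoglobin stays in the tube. In concentrated suspensions, however, apparent hemoglobin drops roughly in proportion to the fraction lysed. It therefore reports intact cells, and without a baseline you cannot tell damage from a low starting hematocrit.

1. Reserve untreated suspension and centrifuge a sample to obtain its hematocrit, H0.
2. Fully lyse and clarify another portion. Mix it with untreated suspension to make standards spanning 0–30% lysis.
3. Pick wavelengths on either side of 800 nm. Try 700 with 905 nm if lysis matters most, or with 1000 nm if saturation does.
4. Record peak-to-peak amplitudes without changing the geometry, and divide by incident fluence and gain.
5. Solve Pi = εHb(λi)·a + εHbO2(λi)·b at both wavelengths, where the ε values are extinction coefficients. Apparent hemoglobin is T = a + b, and saturation is b/T.
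6. Using the baseline value T0, calculate intact hematocrit as H0·T/T0 and lysed fraction as 1 − T/T0.
7. Fit estimated against known lysis in the standards and correct your unknowns accordingly. Raw estimates can be ten points or more too high toward the top of the range.

Then check the results. Spun and estimated hematocrit should agree within about 10% up to roughly 15% lysis. An independent hemoglobin assay will reveal losses during clarification, which would imitate the signal drop. Replicates will give your detection limit, and lysis around 6% may be invisible. Saturation changes little with lysis because it depends on a ratio, but verify it separately, as it can read 10–20 points below spectrophotometry of diluted samples.

Support for this approach is narrow and entirely in vitro, near 50% hematocrit and 70% saturation. Recalibrate elsewhere, particularly for dilute samples or visible light.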